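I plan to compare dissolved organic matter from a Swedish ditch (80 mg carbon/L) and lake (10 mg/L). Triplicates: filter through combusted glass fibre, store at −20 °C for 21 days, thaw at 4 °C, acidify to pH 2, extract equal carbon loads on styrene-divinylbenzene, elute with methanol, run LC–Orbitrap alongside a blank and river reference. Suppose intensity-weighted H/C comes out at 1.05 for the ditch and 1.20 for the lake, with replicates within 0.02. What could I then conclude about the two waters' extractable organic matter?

Suppose we got the comparison wrong despite tight replicates, a clean blank and a good reference. Freezing would be our suspect, because all three replicates share it and the reference needn't respond alike. Growing ice concentrates solutes and can flocculate aromatic, low-H/C material, especially in the carbon-rich ditch.

Let's size that. If we lost a tenth of the ditch signal at H/C 0.8, its original value would have been about 1.025, a shift of roughly 0.025. That loss narrows the gap. To create the gap, we would need the dilute lake to lose nearly 40 percent of its signal as such material while the ditch lost none, which is implausible.

We might also suspect selective extraction and ionisation. These limit which molecules we see, but equal carbon loads and identical processing make a spurious difference of 0.15 unlikely.

So we can conclude that the ditch's extractable, ionisable organic matter is more hydrogen-poor than the lake's, consistent with more aromatic, unsaturated, terrestrially derived material, while the lake's is relatively more aliphatic. The gap is about seven times the replicate spread, and freezing is unlikely to explain it. The conclusion applies to these two waters as sampled.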